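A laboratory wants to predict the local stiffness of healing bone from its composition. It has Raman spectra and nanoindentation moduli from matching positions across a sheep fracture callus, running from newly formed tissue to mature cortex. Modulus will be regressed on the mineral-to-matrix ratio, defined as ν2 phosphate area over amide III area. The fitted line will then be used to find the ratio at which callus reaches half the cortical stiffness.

Begin with what scatters. Apatite produces an envelope peaking near 428 and 450 cm⁻¹, while matrix produces a shoulder near 393 cm⁻¹. Their intensities add, so integration returns P + S, the phosphate area plus the shoulder area.

Since S scales with the amide III area M, write S = kM. The measured ratio becomes P/M + k. The regression can therefore look excellent while the threshold is too high by k. Anchoring a baseline within 380–410 cm⁻¹ merely trades this error for lost phosphate.

Recovering P requires a term for each source. Over 375–500 cm⁻¹, above a line anchored near 374 and 500 cm⁻¹, fit non-negative Gaussians:

I = G(organic) + G₁ + G₂ + G₃ + G₄.

Bound the organic centre to 388–397 cm⁻¹. Initialise the others at 420, 430, 450 and 460 cm⁻¹, keeping them too narrow to cover the shoulder. Establish shapes on the mean spectrum and hold them nearly fixed at each position. Then P = 1.0645 × Σ(height × full width at half maximum), over G₁ to G₄ only.

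Regress modulus on P/M, after checking that S tracks M. The threshold remains a spectral index, uncalibrated against mineral content.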